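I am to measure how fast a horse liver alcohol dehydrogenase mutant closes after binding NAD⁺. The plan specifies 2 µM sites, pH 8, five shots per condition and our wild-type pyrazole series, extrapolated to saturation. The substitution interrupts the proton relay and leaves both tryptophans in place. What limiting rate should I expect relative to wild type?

What I will actually time is closure followed by capture, and the mutation could reach either. Whenever a manipulation weakens something that detection relies on, the process under study seems to have weakened. I am reminded of acid-sensitive reporters of lipid delivery to lysosomes: forcing delivery can make those compartments less acidic, so the reporter probably misses droplets that have arrived.

My equivalent of acidification is the proton loss that lets bound pyrazole form its adduct. With the relay interrupted, I should expect a lower plateau, perhaps by tenfold or more, even if closure is little changed. The evidence for that size is thin. The traces could still be tidy exponentials, and I might report a conformational defect that is mostly chemistry.

Extrapolating to infinite pyrazole removes only the wait for binding, and leaves any slow first-order step after it. So I will use trifluoroethanol as a fast trap, at 4–30 mM with 0.05–1 mM NAD⁺, exciting tryptophan at 295 nm and collecting at 320–340 nm. I will compare caprate and pyrazole, in wild type too, because a step preceding capture must keep its rate constants whichever ligand follows. Then I will fit the fastest trap's curves globally and report closing and reopening as model-dependent estimates.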